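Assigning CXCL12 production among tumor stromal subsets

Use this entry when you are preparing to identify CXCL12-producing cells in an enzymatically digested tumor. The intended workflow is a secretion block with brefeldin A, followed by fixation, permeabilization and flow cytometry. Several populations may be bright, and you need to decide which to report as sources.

Pair the permeabilized stain with a surface-only stain of the same digest. An "intracellular" protocol also labels protein on the cell exterior. Blocking secretion does not clear that protein, and an isotype control says nothing about its location.

In collagenase-digested B16-F10 mouse melanoma, CD34-low αSMA-low fibroblasts stain strongly for CXCL12, yet most of their signal is external. Cxcl12 transcript is enriched in the other bright fibroblast subset, the CD34-high cells. How widely this applies to other tumors or digestion protocols remains unresolved, so start with the same pairing there.

Procedure

1. Take two aliquots from each digest at the end of the secretion block.
2. Stain one for CXCL12 while the cells are cold and intact. If gating requires an internal marker such as αSMA, wash out the CXCL12 antibody before fixing and permeabilizing for that marker.
3. Fix and permeabilize the other aliquot, then apply the same CXCL12 antibody.
4. Prepare a background control for each condition.
5. Exclude dead cells and compare the two stains within each subset, reading each against its own control.
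6. Examine transcripts in every subset, either by single-cell RNA sequencing or by qPCR on sorted cells with a known producer for reference.

Interpretation

When all subsets have surface signal close to background, use the permeabilized stain as usual.

When a subset's signal is mainly on the surface, the stain does not identify who made the protein. The cells might have captured it or retained their own. If they contain ample transcript, keep them as candidate producers.

Reporting

Limit claims about surface protein to the digest, because binding could occur during the warm steps. Record a mainly surface-stained subset as carrying surface-associated CXCL12, and add the producer label only with independent support.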